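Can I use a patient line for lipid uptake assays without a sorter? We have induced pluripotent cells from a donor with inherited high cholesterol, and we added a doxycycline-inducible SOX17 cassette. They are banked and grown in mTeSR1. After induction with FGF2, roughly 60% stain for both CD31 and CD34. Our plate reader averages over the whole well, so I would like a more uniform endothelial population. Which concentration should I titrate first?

Your cells enter induction straight from mTeSR1, and I would change that before titrating anything. The medium used beforehand affects conversion. Cells adapted to albumin-free E8 can reach about 90% double-positive, while FGF2 offers little further benefit above 25 ng/mL.

Thaw a vial with overnight Y-27632, let it recover in mTeSR1 and split the culture. Keep one half as it is and give the other about three passages in E8. That number is a starting point, as no minimum is known.

Induce both in Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline for five days. Replate at lower density on day 2, and supply 25–50 ng/mL FGF2 from then until harvest. Compare CD31/CD34 co-staining and VE-cadherin on matching days between 5 and 8, with controls lacking doxycycline or FGF2.

Do keep both halves. The E8 benefit rests on a single embryonic line, and induced pluripotent cells may gain less or simply need longer. If E8 wins, bank the adapted cells for your assays.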